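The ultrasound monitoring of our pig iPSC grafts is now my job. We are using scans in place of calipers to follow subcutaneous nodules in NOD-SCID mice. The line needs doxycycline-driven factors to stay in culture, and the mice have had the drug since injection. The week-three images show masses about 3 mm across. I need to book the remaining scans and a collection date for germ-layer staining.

Growth recorded under doxycycline can still depend on the transgenes, however established the mass looks. Withdrawal might halve its diameter in a week, removing nearly 90% of its volume. Stopping now and waiting a month could leave me too little to section.

I'll keep dosing until each graft nears 10 mm, welfare permitting, and budget about seven weeks. Then I'll give plain water and collect on day seven, when all three lineages can already stain. That timing is thinly supported, so I'll scan daily and collect early at half the diameter or 5 mm.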